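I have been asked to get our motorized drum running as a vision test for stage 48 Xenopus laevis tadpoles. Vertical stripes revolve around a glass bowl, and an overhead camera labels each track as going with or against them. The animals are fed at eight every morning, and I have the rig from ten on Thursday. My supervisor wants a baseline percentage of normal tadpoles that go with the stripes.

A baseline taken two hours after breakfast could make normal tadpoles look visually impaired. Full tadpoles often hang motionless, and a camera can no more assign a direction to a stationary animal than I can. My output will be the share with usable tracks multiplied by the share of those going with the stripes. If half sit still, the baseline halves. Filtering out short tracks would just leave me fewer animals.

So I need them about 24 hours without food. Wednesday's meal will end at ten, when I move them into clean medium, since they would otherwise keep filtering leftovers. I must label the tank so that Thursday's breakfast is skipped. I will run both drum directions in a food-free bowl, average the two fractions, and feed straight afterward. Our habit of supplying food during shock-avoidance training stays with that assay.

The 24 hours rests on bench experience, and the best interval is unknown. I will try one bowl beforehand to confirm that most animals swim and remain healthy.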